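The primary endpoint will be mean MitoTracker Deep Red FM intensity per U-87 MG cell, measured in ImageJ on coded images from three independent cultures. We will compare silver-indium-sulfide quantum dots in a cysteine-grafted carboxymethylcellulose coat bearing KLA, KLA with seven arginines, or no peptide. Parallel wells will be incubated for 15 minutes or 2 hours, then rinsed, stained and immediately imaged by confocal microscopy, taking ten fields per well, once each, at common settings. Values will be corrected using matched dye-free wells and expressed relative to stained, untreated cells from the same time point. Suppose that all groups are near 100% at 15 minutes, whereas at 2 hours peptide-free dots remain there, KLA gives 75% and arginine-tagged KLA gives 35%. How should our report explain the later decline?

MitoTracker Deep Red is a cationic dye whose accumulation depends substantially on mitochondrial membrane potential. Because it is added after treatment, the signal reflects how well the cells can load it at that time. KLA disrupts mitochondrial membranes once inside cells, and an arginine tag promotes entry, so both the delay and the ranking fit mitochondrial injury.

If that explanation proved wrong, one possible culprit would be optical interference. Dye-free wells correct for emission from the dots but cannot reveal quenching of the dye, and peptide-free dots may enter cells less efficiently. However, a 65% loss would require most of the dye to lie within nanometres of a dot, or very strong absorption across a single cell. Neither is likely with polymer-coated particles, many of which remain in endosomes. Cumulative bleaching is also a poor explanation, since separate wells are freshly stained and each field is imaged once.

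The other step these controls cannot see is where the injury begins. Cationic amphipathic peptides can damage the plasma membrane, which would also reduce dye loading. Direct lysis tends to be rapid, so normal staining at 15 minutes argues against it as the main cause, although slower damage could contribute. Substantial loss of mitochondrial mass within two hours is less likely than a loss of potential.

The report should describe a time-dependent, peptide-dependent fall in mitochondrial dye accumulation, of about 25% with KLA and 65% with arginine-tagged KLA, most likely reflecting mitochondrial depolarisation as the conjugates enter cells. The larger effect is consistent with better delivery by the arginine tag, while the carrier alone has no detectable effect. These percentages are changes in staining and should not be presented as proportional losses of voltage or as fractions of cells killed. A claim of direct mitochondrial targeting or apoptosis would need separate evidence.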